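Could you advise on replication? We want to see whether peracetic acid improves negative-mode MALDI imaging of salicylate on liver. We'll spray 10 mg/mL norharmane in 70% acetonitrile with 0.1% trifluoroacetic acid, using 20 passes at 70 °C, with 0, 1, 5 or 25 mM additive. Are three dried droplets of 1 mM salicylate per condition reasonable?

With fivefold steps, I first ask whether an effect could rise and collapse between them, since replication cannot recover an unsampled optimum. This additive has just such a short useful range. It does little at 1 mM and is harmful by 10 mM, probably partly because the crystals grow coarse.

A series only hides that benefit if it misses the window, though. Yours includes 5 mM, which gives fine, uniform crystals and about triple the signal with this matrix and tissue. For deciding whether it helps, your spacing works.

Go ahead in triplicate. Divide each mean intensity at m/z 137.02 by the plain-matrix mean, and judge the gain against the scatter among droplets.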